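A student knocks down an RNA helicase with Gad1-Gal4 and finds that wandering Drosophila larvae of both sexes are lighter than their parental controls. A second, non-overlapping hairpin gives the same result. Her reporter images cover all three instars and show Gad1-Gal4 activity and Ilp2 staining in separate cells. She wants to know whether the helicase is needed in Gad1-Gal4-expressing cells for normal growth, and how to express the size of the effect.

Start with what sets a larva's mass. Sex, stage, food and genetic background establish a baseline, and knockdown adds a change arising in whichever cells express the hairpin. With the baseline matched, the difference from controls belongs to the driver's whole pattern.

That difference is easily misassigned when the pattern includes the insulin-producing cells (IPCs), which regulate growth. The common VGAT-Gal4 line includes them, so its size phenotypes call for testing the IPCs and subtracting them with Gal80. This student used Gad1-Gal4, however, and her images place the Ilp2-positive cells outside its pattern throughout larval growth. There is no IPC knockdown to subtract, and the ordinary comparison holds.

For each sex, she should calculate:

Percentage reduction = 100 × (control mass − knockdown mass) / control mass.

She should do this against both parental controls, using independent vials as replicates. Agreement between the hairpins makes an off-target effect unlikely. She can report that the helicase is required in Gad1-Gal4-expressing cells, wording that rightly allows for some of those cells being GABA-negative.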